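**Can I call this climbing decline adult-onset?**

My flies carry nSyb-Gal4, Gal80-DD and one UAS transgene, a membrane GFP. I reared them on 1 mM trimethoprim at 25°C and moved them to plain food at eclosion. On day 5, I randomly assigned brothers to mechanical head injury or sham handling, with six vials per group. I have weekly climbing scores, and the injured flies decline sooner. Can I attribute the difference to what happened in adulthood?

**Best answer**

Climbing scores reflect both how a nervous system was built and what has happened to it since. The two get confused when Gal80-DD is supposed to hold back a harmful RNAi until adulthood. At 25°C, trimethoprim-stabilized Gal80-DD only partly represses nSyb-Gal4, so those flies can emerge already damaged. Such experiments need rearing on the drug at 18°C, with checks of day-1 climbing and the knockdown's cellular phenotype.

Your only UAS transgene is GFP, however, so there is no knockdown to start early. Any early GFP expression is shared by both groups, which were brothers raised alike and randomized on day 5. The injury cannot have affected their development.

So yes, go ahead with the usual reading, and keep your rearing conditions. Treat each vial as a replicate, and fit climbing against treatment, age and their interaction, with a random effect for vial because you scored the same vials repeatedly. Report the difference from sham, with its confidence interval, as the effect of adult injury.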